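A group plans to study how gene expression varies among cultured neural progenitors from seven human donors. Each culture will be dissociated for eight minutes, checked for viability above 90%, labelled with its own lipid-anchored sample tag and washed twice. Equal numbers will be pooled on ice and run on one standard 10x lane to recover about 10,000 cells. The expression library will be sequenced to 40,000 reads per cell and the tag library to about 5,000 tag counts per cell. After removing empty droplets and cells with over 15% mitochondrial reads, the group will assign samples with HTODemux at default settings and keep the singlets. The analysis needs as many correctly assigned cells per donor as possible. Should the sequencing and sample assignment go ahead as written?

The depth and loading are reasonable, so the main question is whether these tags will behave as HTODemux expects. It was built around antibody hashtags. It clusters cells, fits a background distribution for each tag from the cluster lowest in that tag, and calls cells above the 99th percentile positive. This assumes that the chosen cluster represents background throughout the pool.

Lipid tags can transfer between cells, but two washes and pooling on ice limit this. High viability limits sticky debris, equal pooling avoids an underrepresented donor, and 5,000 tag counts per cell is ample. Lipid anchoring also avoids dependence on donor antigen expression.

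The threshold is less easily dismissed. Each true singlet has six wrong tags that could pass it. Even with a perfectly fitted background, independent 1% error rates would make 1 − 0.99^6, or about 6%, appear to be doublets. If lipid background varies with cell size or culture, the lowest cluster could underestimate it and increase the loss, while weakly labelled cells could be called negative. Deeper sequencing would not fix this, and keeping only default singlets conflicts with the aim of maximum recovery.

Tags need not be the only evidence here, because the seven donors differ genetically. At 40,000 reads per cell, expressed variants should identify most cells and expose cross-donor doublets without separate genotyping.

The sequencing should therefore go ahead, but the assignment should change. Cells should be grouped by genotype, using cellsnp-lite and Vireo with seven donors, and confidently tagged cells used to name each group. This will probably recover more correct singlets than default HTODemux, although the size of the gain is uncertain. The one precaution is to confirm that each genetic group corresponds to a single dominant tag before accepting rescued cells.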